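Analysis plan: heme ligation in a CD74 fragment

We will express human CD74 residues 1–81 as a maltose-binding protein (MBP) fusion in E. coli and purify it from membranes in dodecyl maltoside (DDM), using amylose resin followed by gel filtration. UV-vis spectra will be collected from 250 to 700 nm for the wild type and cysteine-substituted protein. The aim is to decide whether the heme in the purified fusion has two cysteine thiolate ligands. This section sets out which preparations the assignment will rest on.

The assignment will rest on the DDM preparations alone.

A second purification recipe is needed when a membrane fragment's spectrum depends on detergent conditions, or when its behavior is unknown. The MBP fusion of transferrin receptor residues 1–100, for example, has a split Soret band after a Triton X-100 purification but mostly lacks it after purification in DDM at twice the percentage. Our construct, however, is the CD74 1–81 fusion, which keeps its split band in both detergents. Adding a Triton preparation would lead to the same assignment.

Wild-type and substituted proteins will be purified in parallel with identical buffers. Samples will contain no imidazole, because it displaces cysteine ligands in either detergent. Each spectrum will be recorded against its matching buffer.

Soret maxima near 370 and 450 nm will be read as two-thiolate ligation, and loss of that pattern on substitution will support a role for the replaced cysteine. We will report the result as the coordination of the purified fusion and proceed in DDM throughout.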